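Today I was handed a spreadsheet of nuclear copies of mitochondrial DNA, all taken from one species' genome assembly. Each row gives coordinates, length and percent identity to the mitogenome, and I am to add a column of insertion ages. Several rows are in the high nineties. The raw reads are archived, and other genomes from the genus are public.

Mitochondrial reads usually far outnumber reads from any one nuclear locus, so an assembler or polisher may adopt their bases inside a correctly located insertion. My percentages could therefore partly reflect the software. A real 90% reported as 98% would have me writing down about one fifth of the true age. Counting ancestral and modern bases would not rescue me, since those would be replaced too.

So I need identity columns before an age column. I will locate each pair of flanks in independently built genomes, cut out the copies, and align them all to a single mitogenome joined to itself. Ticking "present" would miss the problem entirely. I am looking for one copy sitting several points above its orthologues.

I expect most rows to agree, and those I can date, giving ranges checked against which species share them. Outliers and lone copies need rebuilding from flank-anchored long reads or amplicons, especially as the overwriting explanation is only an inference. Anything I cannot confirm gets the note "identity unverified, possibly much older".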